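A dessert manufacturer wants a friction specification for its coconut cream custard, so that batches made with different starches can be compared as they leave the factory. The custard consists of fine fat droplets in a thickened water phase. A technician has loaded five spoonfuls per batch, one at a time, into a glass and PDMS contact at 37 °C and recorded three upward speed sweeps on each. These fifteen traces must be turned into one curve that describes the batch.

Use the average of the five first sweeps, and keep separate second and third averages for judging shear stability. The reason follows from each spoonful's history.

Let f(v) be intact custard's friction at speed v. Suppose sliding releases a persistent fat film that reduces friction by dₖ(v) during sweep k. Then

μₖ(v) = f(v) − dₖ(v) + noise.

Averaging spoonfuls reduces the noise but leaves dₖ. Because the film accumulates, d₁ is smallest, and the pooled bias, (d₁ + d₂ + d₃)/3, exceeds it. Agreement between the last two sweeps shows only that d₂ ≈ d₃, however large both are.

For batches A and B, the measured gap is (fA − fB) − (dA − dB). Since the loss depends on formulation, it need not cancel. Subtracting sweeps gives μ₁ − μ₃ ≈ d₃ − d₁, so (μ₁ − μ₃)/μ₁, using peak values, indicates breakdown. Even d₁ may matter beyond a dip in the first trace.

This model is inferred from cheese spreads. Test it for custard with microscopy before and after sliding, and use a Newtonian oil to check for surface drift.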